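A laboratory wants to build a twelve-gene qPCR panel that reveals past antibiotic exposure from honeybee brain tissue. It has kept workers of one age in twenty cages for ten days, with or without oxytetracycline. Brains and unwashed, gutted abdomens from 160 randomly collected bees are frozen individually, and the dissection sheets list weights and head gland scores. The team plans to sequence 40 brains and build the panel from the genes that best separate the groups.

Caged workers diverge into nurse-like and forager-like states by about day 8, despite equal ages and constant darkness.

Question 1: Why might the best-separating genes make a poor panel?

Answer: State can involve around tenfold more brain genes than a change in gut microbiota does. If the exposed sample happens to include more forager-like bees, the panel may detect maturation and flag untreated foragers as exposed.

Question 2: What should happen before the 40 brains are picked?

Answer: The team should extract each abdomen in hexane for ten minutes and measure hydrocarbon proportions by gas chromatography–mass spectrometry, including nurses and pollen foragers from the source hives. Ward's clustering on Euclidean distances then groups the bees, and the references identify the groups. Lower average weights and hypopharyngeal gland scores support a forager-like label.

Question 3: How do those labels guide marker choice?

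Answer: The team should balance states across treatments and take markers from the treatment term of expression ~ treatment + state + batch, with cage nested in colony as random effects. If a binomial mixed model on all 160 bees shows that exposure shifts state, it should instead select randomly and report adjusted and unadjusted results. The benefit remains unproven, so the panel needs checking in fresh bees of both states.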